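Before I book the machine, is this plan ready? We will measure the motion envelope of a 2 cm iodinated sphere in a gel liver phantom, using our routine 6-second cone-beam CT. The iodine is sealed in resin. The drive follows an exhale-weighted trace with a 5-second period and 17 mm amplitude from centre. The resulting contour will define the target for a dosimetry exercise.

Contrast leaking into the gel would be the obvious concern, but sealing it in resin prevents that.

What gives me pause is using one quick acquisition to outline everywhere an object goes, when most of those places are visited only briefly. Such places contribute to a narrow range of projection angles. Their signal is weak and smeared, and an outline tends to close around the place where the object stays longest.

For your sphere, that place is exhale. You could draw a crisp, plausible target that omits much of the travel, and later blame the missing dose on delivery.

The known behaviour comes from lung phantoms. There, a 2 cm sphere with cos⁶ motion reproduces the 4DCT maximum intensity projection (MIP) up to 10 mm amplitude, but collapses sharply by 15 mm. From then on it gives roughly 1.2 times its static volume, no more than 40% of the MIP. Soft-tissue backgrounds are untested, so your transition could lie elsewhere.

Add a check before you proceed. Acquire a 4DCT MIP and a 60-second cone-beam scan with the same trace, and register both to the fast scan on the phantom shell. Use one contouring rule suited to gel, since a lung threshold won't transfer. A complete envelope should approach 14.9 cc, whereas a fast contour near 5 cc would indicate collapse. Define the target from the MIP unless the fast scan proves to match it.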